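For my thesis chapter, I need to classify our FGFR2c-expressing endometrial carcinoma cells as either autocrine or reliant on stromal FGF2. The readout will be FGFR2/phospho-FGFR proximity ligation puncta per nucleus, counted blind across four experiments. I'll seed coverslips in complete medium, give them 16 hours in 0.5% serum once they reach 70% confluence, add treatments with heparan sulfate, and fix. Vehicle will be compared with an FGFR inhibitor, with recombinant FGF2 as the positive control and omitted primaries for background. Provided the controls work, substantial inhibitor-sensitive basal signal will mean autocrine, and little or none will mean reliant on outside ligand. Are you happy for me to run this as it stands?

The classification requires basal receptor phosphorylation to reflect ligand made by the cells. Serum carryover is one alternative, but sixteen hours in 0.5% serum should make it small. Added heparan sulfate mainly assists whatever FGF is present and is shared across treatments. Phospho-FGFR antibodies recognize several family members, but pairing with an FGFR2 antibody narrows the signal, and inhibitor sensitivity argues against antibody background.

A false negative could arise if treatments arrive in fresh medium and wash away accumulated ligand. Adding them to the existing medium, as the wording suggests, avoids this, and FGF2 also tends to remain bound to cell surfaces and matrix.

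But that assumes the cells keep making FGF2 through sixteen hours of starvation. Would they? Serum withdrawal turns down many growth-related genes, and FGF2 could be among them. A real loop would then fade, while recombinant FGF2 would still work because it bypasses the cells' supply. Every control would pass, and you would wrongly call the line reliant on stroma. Results differ between labs and cell types, with some FGF loops surviving starvation, so this needs checking in your line.

I would not run it unchanged. Keep parallel coverslips in 10% serum with the same treatments, and stain for FGF2 in both conditions without added ligand.

If FGF2 and inhibitor-sensitive puncta are high in serum and both fall with starvation, suspect an interrupted loop. Confirm it by FGF2 knockdown in full serum, since serum could itself activate the receptor. If FGF2 survives starvation, the low-serum result can be trusted. If ligand and signal are low in both conditions, reliance on outside ligand is a fair reading.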